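A tool that disables something often leaves a little activity behind, and a sensitive process may need no more than that.

Mice with a disrupting insertion, or gene trap, in Sema6a have obvious retinal defects, yet one class of neuron looks normal. Deleting the gene affects that class too. The trap probably preserves some function, making a shared requirement appear selective.

Plant cells given an inducible gene for making the hormone auxin express some of it without inducer. This trickle already promotes growth into callus tissue, so comparing induced with uninduced cells can hide the benefit. In each case, the supposed zero is better treated as a low dose.

**Exercise**

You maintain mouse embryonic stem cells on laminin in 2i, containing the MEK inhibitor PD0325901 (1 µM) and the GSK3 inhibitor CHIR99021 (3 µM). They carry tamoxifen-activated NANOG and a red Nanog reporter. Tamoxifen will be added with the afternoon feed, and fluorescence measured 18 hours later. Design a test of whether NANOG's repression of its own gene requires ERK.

**Solution**

It is tempting to use the maintenance medium as the zero, like the trapped allele or the uninduced plant cells. If some signalling remains, repression could survive as the spared neurons do, and you would wrongly declare ERK unnecessary.

Unlike a steady leak, the remainder here depends on time. In 2i, phosphorylated ERK disappears for about four hours after feeding but can return from about eight, because CHIR raises it by an unresolved route. PD alone in serum/LIF holds it down for 24 hours and abolishes the autorepression seen in 2i.

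Adapt cells for two passages to serum/LIF with neither drug, each singly, and both, taking PD alone as the decisive condition. Include your usual 2i. In each medium, calculate 1 − (induced/uninduced) from three biological replicates. Since findings vary between labs, verify suppression by blotting phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours.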